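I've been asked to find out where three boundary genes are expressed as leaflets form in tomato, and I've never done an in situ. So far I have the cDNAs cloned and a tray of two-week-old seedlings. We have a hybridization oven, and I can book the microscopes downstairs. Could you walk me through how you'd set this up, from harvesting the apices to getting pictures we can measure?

I'd use DIG-labelled RNA probes on wax sections. Allow three weeks, borrow a microtome, and keep everything RNase-free through hybridization.

- Transcribe antisense and sense probes from 400 to 800 bp gene-specific regions. Include histone H4 as a positive control.
- Trim about ten apices per probe, keeping the youngest five primordia. Vacuum infiltrate with cold 4% paraformaldehyde in a fume hood and fix overnight at 4 °C.
- Dehydrate through ethanol, adding eosin so you can find the apices, then clear and embed.
- Cut serial 8 µm sections, both longitudinal and transverse, and dry on charged slides overnight at 42 °C.
- Dewax, rehydrate, digest with 1 µg/ml proteinase K for 30 minutes at 37 °C, postfix and dehydrate.
- Hybridize overnight at 55 °C in a humid box, starting with 0.5 µg/ml probe in 50% formamide hybridization buffer. Wash in 0.2× SSC at 55 °C.
- Block, apply anti-DIG alkaline phosphatase at 1:1,250 for two hours, wash, and develop in NBT/BCIP in darkness for one to three days.
- Mount in aqueous medium and photograph with fixed settings and a scale. In Fiji, measure domain length and distance from the primordium base in at least five matched primordia.

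Practise with H4 alone first. If you don't get scattered dark cells, adjust the digestion. Sow more seeds now so that you have a second batch ready.

NBT/BCIP may miss isolated, weakly expressing cells and make a domain look short. If a conclusion rests on where expression ends, check that probe on whole primordia with tyramide-amplified fluorescence and confocal imaging, using Calcofluor in ClearSee to outline the cells.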